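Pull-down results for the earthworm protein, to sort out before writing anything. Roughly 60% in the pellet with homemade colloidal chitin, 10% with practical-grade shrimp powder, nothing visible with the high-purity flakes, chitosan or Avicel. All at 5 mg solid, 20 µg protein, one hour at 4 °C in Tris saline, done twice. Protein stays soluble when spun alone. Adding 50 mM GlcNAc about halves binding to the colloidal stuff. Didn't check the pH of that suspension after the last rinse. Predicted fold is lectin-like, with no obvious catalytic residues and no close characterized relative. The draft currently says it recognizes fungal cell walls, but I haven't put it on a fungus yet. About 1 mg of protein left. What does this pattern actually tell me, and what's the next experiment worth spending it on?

The pattern suggests binding to accessible or disordered chitin, but it doesn't yet establish specificity or fungal recognition. Colloidal chitin has far more exposed surface and chain ends per milligram than flakes, so area alone could explain the ranking. The main alternative is that residual acid precipitates the protein or promotes adsorption, which spinning it alone wouldn't reveal. GlcNAc competition is encouraging, but needs a control sugar.

I'd spend about 250 µg on one controlled repeat, then move to fungi:

1. Measure the pH of the suspension and a mock binding mixture, which costs no protein. Wash the chitin in assay buffer until the pH matches, saving some original suspension liquid.

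2. Run duplicates at 20 µg with washed chitin alone, with 50 mM GlcNAc, with 50 mM galactose, and with 1 to 5 mM chitotriose. Add two conditions without solid: buffer alone, and the saved liquid at its original dilution. Preincubate with the sugars, and run both supernatants and pellets on the gel.

3. If binding survives washing and GlcNAc or chitotriose competes while galactose doesn't, you have good evidence for specific recognition. If washing abolishes it or the saved liquid pellets the protein, suspect carryover. Equal inhibition by both monosaccharides leaves specificity unproven.

4. If it passes, use about 200 µg for fungal staining at 10 to 50 µg/mL, detected through a tag or light fluorescent labelling. Compare live and heat-killed yeast, plus hyphae if available, with WGA, no-protein and sugar competition controls. Look at bud scars and septa, since outer wall layers mask most chitin. Staining only after heating would suggest that the ligand is normally hidden.

If GlcNAc competes specifically, the protein may need nonreducing ends, few of which may be accessible on flakes. To check, spend 80 µg on duplicates of untreated flakes and flakes partially digested with chitinase to create ends, washed well to remove competing sugars. A gain would fit end binding without proving it, since digestion also exposes more surface.

Keep the rest for repeats, or a glycan array if competition is ambiguous. For now, change the draft to "cosediments with colloidal chitin, with partial inhibition by GlcNAc", and leave fungal recognition as a hypothesis in the discussion.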